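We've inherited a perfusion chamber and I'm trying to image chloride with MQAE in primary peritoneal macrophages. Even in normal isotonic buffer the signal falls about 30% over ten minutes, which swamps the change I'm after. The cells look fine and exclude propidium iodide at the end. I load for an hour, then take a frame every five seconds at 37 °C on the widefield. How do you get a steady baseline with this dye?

Cut the light first, since bleaching is my best bet, although MQAE also leaks readily at 37 °C. To separate them, image a fresh coverslip only at zero and ten minutes. Any remaining loss is mostly leakage.

For bleaching, take frames every 20 to 30 seconds, attenuate the excitation, bin 2×2 and shutter between frames. For leakage, work at room temperature to 30 °C if the biology allows. Probenecid can itself disturb anion transport, so I'd avoid it.

Perfuse for ten minutes in the dark before recording so that chloride, temperature and focus settle. Then collect five minutes of baseline, subtract background and correct residual drift against buffer-only runs.

If drift still dominates, try ratiometric ClopHensor in a macrophage line, especially for osmotic challenges, where volume changes also alter MQAE intensity.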